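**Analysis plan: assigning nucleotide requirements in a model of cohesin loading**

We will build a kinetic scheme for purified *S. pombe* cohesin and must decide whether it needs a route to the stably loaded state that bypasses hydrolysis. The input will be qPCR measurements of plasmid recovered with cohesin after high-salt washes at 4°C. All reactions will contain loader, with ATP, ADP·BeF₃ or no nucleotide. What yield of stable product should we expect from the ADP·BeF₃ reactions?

The usual first step would be to subtract background and fit all wash-resistant plasmid as loaded product. That would give the model a false bypass. ADP·BeF₃ traps a gripping intermediate that encircles DNA and withstands cold salt, so we expect substantial recovery but little stable product.

We will therefore divide each washed reaction into three portions. The first will be measured at once, the second after 60 minutes at 32°C in high salt, and the third after 60 minutes on ice in the same buffer. We will start with 500 mM NaCl. Warming should remove the ADP·BeF₃ signal and spare the ATP signal.

Loss of the blocked signal on ice as well would mean that time in salt suffices. Loss of both signals on warming would prompt checks for excessive harshness, material leaving the beads or incomplete ATP loading. Survival of both would mean either a stable blocked product or too mild a challenge.

This qualitative comparison will guide the model's structure. If only the ATP product persists, we will assign the blocked signal to an intermediate and omit the bypass.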